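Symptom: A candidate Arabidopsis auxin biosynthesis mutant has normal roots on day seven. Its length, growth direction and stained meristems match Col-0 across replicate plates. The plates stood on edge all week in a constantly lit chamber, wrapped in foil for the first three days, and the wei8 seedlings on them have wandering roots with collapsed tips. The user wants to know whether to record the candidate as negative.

Dismissing this as a false negative would waste a sound result. Weak auxin deficiency can escape notice on horizontal plates, particularly under unchanging light or darkness. These seedlings, however, grew vertically through three dark days and four light days, which brings out gravitropic failure and meristem degeneration even in mild wei8. The affected wei8 roots confirm that it worked here.

Record the candidate as having no detectable root defect, state the growth conditions, and move on to the next line. The conclusion does not extend to other tissues or stages.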